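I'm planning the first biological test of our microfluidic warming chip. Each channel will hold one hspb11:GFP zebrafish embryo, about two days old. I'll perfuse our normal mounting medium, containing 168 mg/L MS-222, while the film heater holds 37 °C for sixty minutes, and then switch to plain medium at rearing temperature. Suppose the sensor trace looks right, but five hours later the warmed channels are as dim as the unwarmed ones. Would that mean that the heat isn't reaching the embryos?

I couldn't conclude that, because I should expect dim embryos even from a perfect chip. MS-222 is tricaine, and 168 mg/L is about 643 μM. That dose, present only during the hour of heating, leaves this reporter with no detectable rise. Delivering the heat through a chip changes nothing about the drug exposure, and my switch to plain medium comes too late.

The likely explanation is that mild warmth induces the reporter through extra muscle activity, which tricaine stops. Whatever the mechanism, heating without anesthetic gives clear induction, so the perfusate is what I need to change.

First, I'll load unanesthetized embryos at 48 hours post-fertilization, after flushing the reservoir and tubing with plain medium. Some wriggling is harmless, since I need no pictures during heating.

Second, I'll divide siblings among warmed channels, unwarmed channels, a dish in a 37 °C bath and a dish at rearing temperature, aiming for 20–30 in each group. None will have tricaine. The bath supplies my positive control, and the unwarmed channels account for confinement and flow.

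Third, I'll heat for one hour and let everything recover in plain medium for four to five hours.

Fourth, I'll add buffered tricaine just before imaging, with the same timing for every group. I'll fix the camera settings, subtract background, and compare heated with unheated trunks separately for the chip and the dishes.

If both heated groups brighten, the chip delivers a working stimulus. If only the bath group brightens, I have a real reason to investigate the chip, starting with the temperature inside a channel. If neither does, I'll check the heating, the embryos and the optics.

I'm leaving the heater design alone and moving MS-222 to the imaging step.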